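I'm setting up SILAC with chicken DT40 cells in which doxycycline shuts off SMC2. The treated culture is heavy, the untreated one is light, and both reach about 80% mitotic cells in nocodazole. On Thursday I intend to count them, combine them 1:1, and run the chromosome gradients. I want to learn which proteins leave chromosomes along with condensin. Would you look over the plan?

Keep the cultures apart through the gradients, and grow extra treated cells. Otherwise, expect roughly half as many mutant chromosomes as controls, making even histones look depleted. Histone normalization alone may leave those ratios uninterpretable.

Read each purified pool with PicoGreen before SDS goes in, then combine equal masses of DNA. Only when the core histones look balanced should you calculate log2(R_protein/R_H4), using heavy/light for R.

The likely cause is that these chromosomes break easily, although that is inferred. Lower DNA yield with unchanged micrococcal nuclease ladders would point to poor recovery.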